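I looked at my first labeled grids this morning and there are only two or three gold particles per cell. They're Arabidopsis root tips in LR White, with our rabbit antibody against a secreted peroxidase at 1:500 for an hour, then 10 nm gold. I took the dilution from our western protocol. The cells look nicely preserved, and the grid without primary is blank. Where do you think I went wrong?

Your primary is most likely too dilute. Antibodies reach only the surface of an LR White section, so they often need to be 10 to 100 times more concentrated than on a western. I would work through these in order.

1. Titrate the primary at 1:10, 1:30 and 1:100 overnight at 4°C, using nickel grids on 10 microliter drops in a humid chamber. Block with 1% BSA and apply gold at about 1:25 for an hour. Include matched preimmune or nonimmune controls, since your blank only tests the gold.
2. Check that you're looking where the protein is. Examine walls and cell corners, and section further back if expression data suggest it, because many peroxidases appear mainly beyond the meristem.
3. Test whether the epitope is available, using immunofluorescence on 0.5 to 1 micron sections from the same block. Bright walls with little gold point to the gold step, so try fresh conjugate. If the sections are dark, try citrate at pH 6 and 95°C for ten minutes, as western antibodies may prefer denatured protein. Failing that, fix new roots in 4% formaldehyde with at most 0.1% glutaraldehyde and no osmium, or use Tokuyasu cryosections.

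Once you have signal, confirm it on a knockout if possible, because rabbit sera often recognize plant glycans and give convincing but false wall labeling.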